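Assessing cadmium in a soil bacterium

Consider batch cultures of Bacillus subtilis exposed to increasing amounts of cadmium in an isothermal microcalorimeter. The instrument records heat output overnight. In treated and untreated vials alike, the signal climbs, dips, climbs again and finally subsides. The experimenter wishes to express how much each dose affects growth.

The second climb signals another metabolic phase, with its own sensitivity. An early exponential fit overlooks it and also blends maximal rate with nutrient affinity, whose changes may offset each other. Therefore, display heat flow P against cumulative heat H and describe each successive phase by P = r0·H·(H0 − H)/(H0 − H + Hf), where H0 marks extrapolated nutrient exhaustion. Judge every phase against the matching untreated phase using two numbers. A fall in r0 is a loss of maximal rate, and a rise in Hf is a loss of apparent affinity.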